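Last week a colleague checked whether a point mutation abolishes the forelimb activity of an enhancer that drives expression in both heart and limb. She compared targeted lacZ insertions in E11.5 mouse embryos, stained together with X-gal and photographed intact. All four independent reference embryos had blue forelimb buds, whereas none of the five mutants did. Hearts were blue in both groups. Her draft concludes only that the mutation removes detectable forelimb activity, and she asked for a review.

The conclusion is supported as written. Blue hearts at E11.5 do bring one concern to mind: staining in the neighbouring liver can be missed, probably because that organ is rich in blood and sits just under the heart. Had she claimed that the mutant enhancer was now heart-specific, or inactive in liver, she would have needed sections prepared without xylene to preserve the stain.

Her claim, however, concerns the forelimb buds. These are pale structures that project from the body wall and can be inspected from several sides. The liver's colour and position have no bearing on that view, and there is no reason here to add routine histology.

The ordinary checks are also met. Both groups exceed the two concordant independent embryos expected for targeted integration. They were stained together, and the mutants' blue hearts show that the reporter and staining worked. She should submit the photographs with the forelimb counts, four of four and zero of five, and state that scoring was done in whole mount.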